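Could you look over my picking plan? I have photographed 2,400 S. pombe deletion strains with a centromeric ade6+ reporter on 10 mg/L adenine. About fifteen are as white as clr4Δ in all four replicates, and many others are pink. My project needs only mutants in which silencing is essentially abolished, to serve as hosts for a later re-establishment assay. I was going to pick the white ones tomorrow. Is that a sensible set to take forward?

Yes, pick the white ones. Colour becomes inefficient when you hunt for partial defects, because the pink class contains few known silencing genes for its size, and growth without adenine then gives a better shortlist. You need only strong defects, which the two readouts find about equally well, so your photographs are sufficient.

Restreak the strains that match clr4Δ and confirm each deletion by PCR. Then measure native centromeric transcripts against wild type and clr4Δ, and keep the strongly derepressed strains as your hosts.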